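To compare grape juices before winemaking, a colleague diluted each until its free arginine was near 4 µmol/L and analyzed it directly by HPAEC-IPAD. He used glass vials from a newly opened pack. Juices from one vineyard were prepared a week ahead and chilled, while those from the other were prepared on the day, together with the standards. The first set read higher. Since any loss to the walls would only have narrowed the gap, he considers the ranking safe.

The ranking is not yet supported, because he assumed that containers can only remove signal. Untreated glass also generates a peak beneath early-eluting arginine, and a week's chilling can add around 2 µmol/L, half his working level. That estimate is tentative and needs checking with his pack.

He should hold pure water in those vials for a week under identical conditions, run it against water just dispensed, and quantify both as arginine. The increase estimates the false advantage given to the first vineyard. Both sets should then be rediluted into polypropylene and compared again.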